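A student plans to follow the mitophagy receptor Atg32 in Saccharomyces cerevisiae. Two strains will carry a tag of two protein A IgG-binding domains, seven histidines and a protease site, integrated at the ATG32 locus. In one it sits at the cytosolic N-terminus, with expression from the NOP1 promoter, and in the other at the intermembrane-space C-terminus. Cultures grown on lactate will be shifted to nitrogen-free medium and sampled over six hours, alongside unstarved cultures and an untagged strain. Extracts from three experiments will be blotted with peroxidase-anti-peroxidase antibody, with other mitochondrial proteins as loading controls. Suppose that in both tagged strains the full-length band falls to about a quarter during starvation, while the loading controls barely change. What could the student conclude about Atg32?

Suppose we announce that Atg32 is lost during starvation and turn out to be wrong. Where could that have happened? Our blot sees only protein A, so the first candidate is that the tag was clipped off while the receptor survived. Neither the untagged strain nor the loading controls would reveal that, and the inner membrane protease Yme1 can process Atg32's intermembrane-space end. With only a C-terminal tag, we would be in trouble. But the N-terminal tag faces the cytosol and falls just as far, so we would need two separate clipping events, in different compartments, of matching size. Loss of the protein is much simpler.

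Next, could the band have moved? Atg32 is phosphorylated when mitophagy is induced, but that gives a small shift. To explain our result, three quarters of the signal would have to migrate elsewhere, which should generally show as a smear or new bands when we inspect the whole lane.

Finally, could the loss occur in the tube? Starvation raises vacuolar protease levels, and an exposed receptor might be digested after lysis while sturdier loading controls survive. This would affect both strains, so it is the best hidden candidate. However, routine alkaline or TCA extraction with hot SDS leaves little opportunity for it, and nothing here suggests a slow native lysis. Mixing starved untagged cells with unstarved tagged cells before extraction would check it if needed.

We can therefore conclude that full-length Atg32 falls by about 75% during nitrogen starvation, selectively relative to the mitochondrial proteins measured, and regardless of tag position or promoter. The likeliest reading is that it is degraded much faster than the bulk of the organelle. We cannot yet say whether degradation accelerates or continues while synthesis drops, or which protease is responsible. Those questions need a chase and mutants such as pep4Δ.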